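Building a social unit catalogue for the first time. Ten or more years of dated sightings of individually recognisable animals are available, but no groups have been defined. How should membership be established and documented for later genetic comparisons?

I'd define units as sets of animals that stay together across years, using sightings alone, and freeze the assignments before seeing any genetic results so that the comparison isn't circular.

Start with one row per animal per encounter, holding date, location, group, photograph quality and identification certainty. Keep only confident identifications, and write down what counts as together, such as coordinated movement within a set distance. Use one day as the sampling period. A reasonable starting filter is five sighting days across at least three years, with rarer animals listed as unassigned. Leave dependent young out of the clustering and attach them to their mothers afterwards.

Calculate the simple ratio index for each pair, using only periods when both were known to be alive. The half-weight index is a common alternative when group members are often missed. Use permutations within season and area to test for preferred companions, and lagged association rates to see whether bonds last. SOCPROG or the R package asnipe will do both.

Then find candidate units by average linkage clustering, where a cophenetic correlation above about 0.8 indicates a good fit, and compare them with Leiden communities. Bootstrap the sampling days and repeat the analysis in blocks of about three years. You might call animals core members if they cluster together in 80% of replicates and associate in several years, and label the rest provisional. These cutoffs are judgement calls, so try stricter and looser ones. If stable units don't emerge, compare pairwise association directly with relatedness.

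Before freezing the list, check association and modularity within each unit for every well-observed year. Pooling a decade can lump merging units or families that are often apart, diluting within-unit relatedness. If subsets go from separate to consistently together, keep the original units and date the merger. If association just fluctuates, keep one unit and label its subgroups. No firm cutoff separates these cases, so run genetic comparisons both pooled and split. Sparse sightings can hide subdivision.

For each animal, record a permanent ID, unit, membership dates, support, sex, age class and any known mother, with the evidence. Keep unit names out of IDs, because units split and merge, and archive each catalogue version with its rules and code. Link every genetic sample to an individual through a photograph taken at collection, and note what fraction of each unit was sampled, since partial sampling can miss whole families.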